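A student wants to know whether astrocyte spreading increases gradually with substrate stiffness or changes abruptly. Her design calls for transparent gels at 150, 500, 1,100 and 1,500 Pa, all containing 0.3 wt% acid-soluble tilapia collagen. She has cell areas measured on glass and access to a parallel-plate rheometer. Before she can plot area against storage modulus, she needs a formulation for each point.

Begin with what the rheometer senses. Storage modulus, G′, reflects the density of load-bearing connections. In unneutralized pH 3 collagen mixed with EDC and NHS, fibrils are suppressed, so those connections are chemical crosslinks. With collagen and salt fixed, G′ depends on the EDC concentration, c, and the NHS:EDC molar ratio.

Solving for c requires a regular response. A ratio of 0.1 provides one, whereas the customary 0.5–1 loses linearity. Hence set NHS = 0.1c.

A network needs a minimum number of links, and 10 mM EDC supplies too few for stability. Beyond about 100 mM, G′ approaches a plateau. The working interval is therefore about 22–100 mM.

Because the slope decreases along this interval, cast standards at 22, 50 and 100 mM, set them at 25 °C, and measure at 37 °C after 24 hours. Between the two standards bracketing a target G, use:

c = c₁ + (G − G₁)(c₂ − c₁)/(G₂ − G₁).

Her starting estimates are about 22, 37, 73 and 100 mM. They derive from a single collagen source, so her own standards take precedence.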